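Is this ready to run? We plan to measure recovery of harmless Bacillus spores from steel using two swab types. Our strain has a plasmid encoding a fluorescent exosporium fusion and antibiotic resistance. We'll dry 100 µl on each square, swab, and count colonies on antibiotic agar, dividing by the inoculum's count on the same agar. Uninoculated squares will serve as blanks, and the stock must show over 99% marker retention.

Best answer: People will ask about stray environmental bacteria, but your blanks will reveal those.

A marker check can mislead when the real outcome requires more than the marker does. Hormone-deficient fly larvae given cholesterol, for example, may molt once and seem rescued, yet never finish developing. Likewise, plasmid-bearing spores can be over 99% resistant while many remain dark, which is why fluorescence counts call for a single chromosomal copy, fainter but labeling over 90%.

That error needs an untested step between the check and the readout, and you have none. You verify resistant colony formation and then measure resistant colony formation. A spore needn't glow to be counted, either in the inoculum or from the swab. Keep your strain, plate both on the same agar, and run it as written.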